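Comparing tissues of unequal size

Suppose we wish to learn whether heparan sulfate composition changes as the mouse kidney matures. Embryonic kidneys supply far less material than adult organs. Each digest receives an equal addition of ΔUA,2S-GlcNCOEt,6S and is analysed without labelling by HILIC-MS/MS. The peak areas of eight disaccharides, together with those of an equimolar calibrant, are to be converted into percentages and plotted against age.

Direct conversion can create a false developmental trend. An analogue internal standard may add background to the analyte it most resembles, here ΔUA,2S-GlcNAc,6S, setting its detection floor and inflating its share in small samples. Test this before invoking poor ionisation or sulfate loss. Measure R, the analyte area divided by the standard's area, in replicate blanks containing only the spike. With a calibrant well above background, calculate amount = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank). Signals indistinguishable from those blanks count as not detected. Finally, dilute an adult digest at constant spike. A rising share suggests remaining background.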